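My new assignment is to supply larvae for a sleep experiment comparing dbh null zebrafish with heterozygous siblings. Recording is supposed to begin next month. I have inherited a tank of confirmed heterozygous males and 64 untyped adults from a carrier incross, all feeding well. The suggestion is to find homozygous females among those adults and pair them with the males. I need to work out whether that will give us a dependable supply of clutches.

The cross itself is sound. Homozygous females are fertile, and half their larvae will be mutants, with the rest serving as heterozygous controls. I expect 64/4 = 16 homozygous adults, with a standard deviation of √(3 × 64/16), or about 3.5. If the sexes are balanced, that leaves only about eight mothers.

Everything therefore depends on those few surviving identification. Our normal fin clip bath is 0.16 mg/ml tricaine, which often kills dbh−/− adults. They survive 0.08 mg/ml, so I must handle all 64 as though they were mutants. Trying the normal bath first would tell me little, since the first few fish will mostly be carriers or wild types, and my first warning might be a dead mother.

I will work in this order.

1. I will prepare 300 ml of buffered bath. The stock is 4 mg/ml, so I need 0.08 × 300/4 = 6 ml, plus 294 ml of system water.
2. I will put in one animal and clip as soon as it cannot stay upright and disregards a soft tail pinch, provided its gill covers keep their rhythm.
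3. I will book a long session and learn the timing as I go. Stragglers will not get extra stock. If one never goes under, it wakes up unclipped and I discuss options with our veterinarian.
4. I will place each in fresh system water right away, with a pipette ready to flush its gills if breathing stumbles. Once it swims normally, it gets an evening check and a morning check.
5. I will type any that die and compare losses and recovery across genotypes. The half dose comes from just one group's experience, and it tells me nothing about anesthetizing the larvae.

Spawning is the other risk, because homozygotes sometimes die during it or soon after. I will hold some females in reserve, net them as little as possible and look in on them after each pairing. The heterozygotes will carry the line forward.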